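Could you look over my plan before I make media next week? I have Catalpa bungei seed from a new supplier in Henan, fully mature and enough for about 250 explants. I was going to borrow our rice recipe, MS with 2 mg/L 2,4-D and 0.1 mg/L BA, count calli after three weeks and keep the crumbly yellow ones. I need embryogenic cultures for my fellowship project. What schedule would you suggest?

Change the starting medium first. On mature embryos of this tree, your recipe is likely to give brown callus that dies when transferred. Aim for green, compact callus, which becomes embryogenic later.

1. Prepare MS with 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Since the method is unproven across seed sources, compare 1.0, 1.5 and 2.0 mg/L BA, each with three replicates of about 27 explants.

2. Plate whole embryos in darkness at 25°C, separating the cotyledons, hypocotyl and plumule once they emerge.

3. On day 20, count green, yellow and brown callus separately. Choose the medium with the most green, breaking near ties by less browning. I would expect 1.5 mg/L to win. Subculture every three weeks.

4. Put compact green pieces on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days.

5. Shift the resulting yellow-green tissue to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Don't expect embryos if it stays on DKW.

Plan on only a few embryogenic calli per hundred explants, and confirm that they produce embryos.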